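Around each moult, a stock-centre worm with a ceh-17 mutation sleeps about as much as any other. Cross it to wild type, recover the mutant, and a sleep deficit appears. Something else in the stock, possibly a second known mutation, was hiding it.

Now take wheat. A line supposedly missing a chromosome's end can retain a tiny piece of the tip, so markers on that piece get mapped too near the centromere. Both times, the stock supplies part of the answer.

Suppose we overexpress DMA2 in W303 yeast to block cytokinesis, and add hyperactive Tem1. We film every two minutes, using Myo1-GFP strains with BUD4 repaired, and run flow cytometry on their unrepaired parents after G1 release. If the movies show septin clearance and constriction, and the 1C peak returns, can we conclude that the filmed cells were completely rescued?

Notice that we've stitched two backgrounds into one story, although each brings its own genetics. Our yeast sets are like the worms before and after crossing, with BUD4 as the modifier. Hyperactive Tem1 restores clearance and proliferation in both, but, for reasons unknown, restores division by cytometry only with W303's native truncation. We'd credit the filmed cells with a division they failed.

So make BUD4 a variable. Build control, defect, suppressor and combined strains with each allele. Give all eight cytometry and spot assays, and film the truncated defect and combined strains alongside the repaired four. Then score clearance, constriction, division and growth separately, combining readouts only within a background.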